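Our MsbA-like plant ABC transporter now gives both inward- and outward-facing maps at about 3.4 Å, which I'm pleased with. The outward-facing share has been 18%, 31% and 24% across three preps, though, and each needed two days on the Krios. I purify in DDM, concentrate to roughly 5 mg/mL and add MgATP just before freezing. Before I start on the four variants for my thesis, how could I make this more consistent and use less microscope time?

I'd trap the outward-facing state with vanadate. With MgATP alone the transporter is cycling, so differences in timing, temperature and retained lipid could easily explain your spread.

1. Incubate with 5 mM ATP, 5 to 10 mM MgCl2 and 1 to 2 mM orthovanadate for 15 minutes at room temperature. Adjust the vanadate stock to pH 10 and boil it until colourless to remove decavanadate. Freeze separate nucleotide-free grids for the inward-facing state.
2. Standardise solubilisation time and wash volumes, and concentrate the same SEC fractions by a similar factor with a 100 kDa cutoff. DDM accumulates during concentration, so equal protein concentrations can hide different detergent levels.
3. Measure ATPase activity with and without vanadate for every prep. Variable basal activity points to the purification, while steady activity points to freezing or classification. Aim for roughly 90% inhibition before making grids.
4. If trapping is poor, try ATP with beryllium fluoride, or 5 mM MgAMP-PNP for variants that hydrolyse slowly. Mutating the catalytic glutamate to glutamine is a good fallback, but means four more constructs. Move to LMNG or nanodiscs if activity stays erratic.
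5. Screen on a 200 kV microscope if available, then collect with beam-image shift and live processing, stopping when the map answers your question. Going from 25% to 75% outward-facing would give the same particle count in a third of the movies.

If your thesis asks how the variants shift the balance between states, trapping could hide the effect. In that case, keep turnover conditions, fix the temperature and interval before plunging (say 30 seconds), use 10 mM MgATP to limit depletion, and include wild type each time. Support modest differences with DEER or single-molecule FRET, since wild type already spans 13 percentage points.

Before making more protein, classify your three datasets together and count the particles in each state by prep. Some of the spread may just be processing.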